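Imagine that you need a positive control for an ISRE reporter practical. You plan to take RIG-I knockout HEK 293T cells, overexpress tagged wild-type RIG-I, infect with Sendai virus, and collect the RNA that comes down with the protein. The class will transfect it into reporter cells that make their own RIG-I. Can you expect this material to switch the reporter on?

Yes, you can. Some of you will remember that a pulldown like this can be rich in RNA and still fail to stimulate. That happens when the overexpressed bait is E373Q, the mutant that binds ATP but cannot hydrolyze it. Now look at our bait. It is wild type, and RNA recovered with wild-type RIG-I from these infected cells is clearly stimulatory, even with overexpression. So run the practical in the ordinary way. Give each well of a 24-well plate 250 ng, include a GFP pulldown as background, and read the next day.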